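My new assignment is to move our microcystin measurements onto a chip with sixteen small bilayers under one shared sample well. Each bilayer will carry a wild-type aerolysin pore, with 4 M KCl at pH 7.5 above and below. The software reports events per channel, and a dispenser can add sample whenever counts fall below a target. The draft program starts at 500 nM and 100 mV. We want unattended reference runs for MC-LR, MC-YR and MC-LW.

The pore and electrolyte are the same as in a conventional aerolysin chamber, so each channel will still capture these peptides efficiently and hang on to them. Having sixteen channels doesn't lower the concentration any one sees. At 500 nM I risk two-level blockades that won't release, especially with MC-LW. Worse, the dispenser would treat the falling count as a shortage and add more to every pore at once.

I'll switch off automatic dosing. MC-LR and MC-YR will go in at 50 nM and MC-LW at 25 nM at most, in separate runs. Since MC-LW clears too slowly at 100 mV, all three get 160 mV.

I also need raw traces saved, because a counter can't distinguish an empty pore from an occupied one. Stepping or sticking will prompt dilution and a voltage check. Tidy but infrequent events will prompt a longer run, and the parallel channels should help me pass 500 per congener.

These concentrations are only working values, so I'll try a short dilution series on the chip before leaving it alone.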